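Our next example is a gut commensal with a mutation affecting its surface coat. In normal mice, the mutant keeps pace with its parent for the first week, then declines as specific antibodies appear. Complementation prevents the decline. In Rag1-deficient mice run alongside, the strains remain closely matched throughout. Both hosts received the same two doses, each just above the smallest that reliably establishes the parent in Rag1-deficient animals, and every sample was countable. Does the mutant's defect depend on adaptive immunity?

You probably want to say yes, and here that is a sound reading. When would I stop you? I would object if the match came from a single generous dose. An immunodeficient animal given plenty of bacteria can let a poor colonizer draw level, probably because numbers approach an upper limit. You would then have to go down in dose to see whether a defect was hiding.

But look at what these mice received. Both doses were barely enough for the parent to establish itself in the deficient host. There was no large surplus to carry a weak strain along, and going much lower would mostly give you uncolonized mice. So we proceed with the ordinary comparison.

First, put the burdens on a log10 scale. For each host and dose at the final sampling, take the parent's average and subtract the mutant's average. Everything was countable, so these are estimates of the gaps, with no need to treat them as lower bounds.

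Second, look at the confidence intervals in the deficient mice. You want them narrow enough to exclude a defect that would matter, because a nonsignificant test alone does not establish equivalence.

Third, fit strain, host and their interaction at each dose. The interaction tells you how much wider the gap is when adaptive immunity is present. You can interpret it that way because the hosts got the same doses.

Fourth, read the controls and the calendar. Complementation links the defect to the gene. The early counts show that the mutant established itself, and its decline coincides with the antibody response.

Finally, report both doses. If the intervals and interactions bear out the pattern, say that the evidence supports a defect dependent on adaptive immunity under these conditions. Whether antibodies or T cells do the work is a question for another experiment.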